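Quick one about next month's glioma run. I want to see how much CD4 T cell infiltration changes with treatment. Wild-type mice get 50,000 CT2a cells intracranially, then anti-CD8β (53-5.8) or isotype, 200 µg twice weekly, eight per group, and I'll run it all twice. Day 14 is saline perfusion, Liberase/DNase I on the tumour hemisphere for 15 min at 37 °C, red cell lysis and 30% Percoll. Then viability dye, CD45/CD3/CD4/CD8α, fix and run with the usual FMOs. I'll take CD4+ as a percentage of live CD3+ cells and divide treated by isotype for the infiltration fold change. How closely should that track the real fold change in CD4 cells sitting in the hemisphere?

I'll follow the CD4 cells from the hemisphere to the final ratio. Perfusion removes most circulating cells, though a few stay in the vessels. A short digest leaves some in tissue fragments, and more are lost to lysis, washes and the Percoll's myelin layer. Liberase might trim surface CD4, but 15 minutes should leave a gateable population. These losses may be substantial, yet they largely cancel between arms unless treatment changes recovery, for instance through much larger tumours. I'd expect that to be a modest error.

At staining, I wonder whether the depleting antibody could hide surviving CD8 cells. It binds CD8β and the panel detects CD8α, so they should remain visible, and the CD4 cells are untouched.

Then I reach the division by live CD3+ cells, and here the treatment itself removes part of the denominator. Suppose an isotype hemisphere holds 40 CD4 cells, 50 CD8 cells and 10 other T cells. CD4 reads 40%. If I remove the CD8 cells and change nothing else, it reads 80%, a twofold rise without one extra CD4 cell. If CD8 cells make up roughly 30–60% of control T cells, near-complete depletion inflates the ratio about 1.4- to 2.5-fold. That rivals any likely biological effect, and even a real fall could look like a rise.

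So I'd expect your ratio to track the real change poorly, showing an increase largely created by depletion, and showing it again in the repeat. I'd add counting beads to a known fraction of each suspension and compare absolute live CD45+CD3+CD4+ cells per hemisphere, with identical processing and a record of tumour burden. Beads won't correct earlier extraction losses, so CD4 staining of sections from a few additional brains would be a useful check. Switching to a percentage of CD45+ cells would only shrink the denominator problem.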